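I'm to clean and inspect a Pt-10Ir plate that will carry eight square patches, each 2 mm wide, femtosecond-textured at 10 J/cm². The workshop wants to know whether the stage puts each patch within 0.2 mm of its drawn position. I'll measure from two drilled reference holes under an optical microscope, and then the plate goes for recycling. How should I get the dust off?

Washing away the reference marks would be the obvious risk, but drilled holes won't dissolve. I do pause over cleaning something so finely structured, because exposed features tend to leave with the dirt. On this texture, a minute's sonication in ethanol can inconspicuously remove 5–10 µm pieces, costing charge storage and capacitance that CO₂ snow would better preserve.

For that to mislead me, my answer would have to depend on those pieces. Chips may well come off, but the largest is a twentieth of my tolerance, and the patches can't move. Nobody will use the plate as an electrode. I'll sonicate it in ethanol for a minute, blow it dry, and measure each patch's centre from the holes.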